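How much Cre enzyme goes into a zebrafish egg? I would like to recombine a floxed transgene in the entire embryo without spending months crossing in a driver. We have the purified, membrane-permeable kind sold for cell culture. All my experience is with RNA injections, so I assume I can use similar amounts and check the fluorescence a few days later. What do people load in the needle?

Best answer: Load TAT-Cre at 1 µg/µL and inject 1 nL into the cell of the zygote, giving 1 ng. Roughly two thirds of carriers should end up both healthy and completely recombined. The familiar RNA dose of 50–100 pg produces nothing visible, most likely because a transcript makes enzyme over and over, while protein is a single supply. Err towards 2 ng, since half a nanogram mostly makes mosaics and clear toxicity is expected around 10 ng. This guidance comes from one lot and one reporter, so test yours on a clutch first.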